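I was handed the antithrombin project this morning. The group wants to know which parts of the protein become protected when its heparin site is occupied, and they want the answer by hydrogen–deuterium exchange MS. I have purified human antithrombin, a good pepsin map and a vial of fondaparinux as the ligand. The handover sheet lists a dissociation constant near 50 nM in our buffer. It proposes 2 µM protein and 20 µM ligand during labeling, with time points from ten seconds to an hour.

Protection data arise when binding slows the exchange of backbone amides, so any contact formed in the tube can contribute. With unfractionated heparin, that can include contacts between proteins gathered on one long chain. Saturation can then protect nearly everything and cost peptides. Labs differ on this, so with long chains I would check by titrating from about five proteins per chain.

My ligand, though, is fondaparinux. It is a defined pentasaccharide that binds one antithrombin and has no spare length on which to collect others. Limiting it would only leave most of my protein unbound and shrink the signal.

The ordinary occupancy calculation therefore applies. Free ligand will be about 18 µM, and the bound fraction is free ligand / (Kd + free ligand), or 18 / 18.05, which exceeds 99%.

I will keep the proposed concentrations and times, run matched free and bound samples in triplicate, and inspect coverage and envelopes as usual. Antithrombin changes conformation on binding, so I won't call every protected peptide a contact.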